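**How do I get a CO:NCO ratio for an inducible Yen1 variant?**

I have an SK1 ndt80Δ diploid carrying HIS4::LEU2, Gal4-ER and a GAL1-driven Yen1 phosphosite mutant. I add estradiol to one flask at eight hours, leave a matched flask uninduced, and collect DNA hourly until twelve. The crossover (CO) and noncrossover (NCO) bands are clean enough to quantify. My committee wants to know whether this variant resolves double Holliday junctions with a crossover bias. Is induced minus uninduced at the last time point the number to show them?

**Best answer**

That difference can make an unbiased enzyme look almost entirely CO-specific. Your arrested cells are still making double-strand breaks, which keep generating NCOs. Yen1 probably cuts some of their young precursors too, so the induced flask loses NCOs that the control still makes. Subtraction then undercounts Yen1's own NCOs. This explanation is inferred, but you can see the moving background by plotting your uninduced NCOs over time.

Repeat the experiment so that junctions form first, breaks stop next, and induction comes last.

1. Add REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1 to your strain. Rapamycin will then pull Rec104, which breakage requires, out of the nucleus.
2. Follow Zip1 staining until about 80–85% of cells are fully synapsed, usually at seven hours. Split the culture into 1 µg/mL rapamycin and vehicle.
3. Wait about an hour for breaks to approach background, having confirmed that interval in a pilot.
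4. Sample both flasks, divide each between 4 µM β-estradiol and vehicle, and collect through twelve hours.
5. Score junctions in psoralen-crosslinked DNA cut with XhoI. Score COs and NCOs as percentages of lane signal after cutting with XhoI and NgoMIV.
6. For the flask given both drugs, divide (final CO − CO at induction) by (final NCO − NCO at induction). About one means unbiased, and clearly higher means CO-biased.

The control that matters most is rapamycin alone. Junctions, COs and NCOs must all level off there, while NCOs keep climbing without drug. If they don't level off, check depletion and induce later. Two-dimensional gels should also show mainly interhomolog double junctions that vanish as products appear.

Don't remove Sgs1 throughout meiosis to quiet the background, because normal CO-designated junctions need it to form efficiently. Also tell your committee that duplicates at one hotspot reveal only strong bias, and only on accumulated junctions.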